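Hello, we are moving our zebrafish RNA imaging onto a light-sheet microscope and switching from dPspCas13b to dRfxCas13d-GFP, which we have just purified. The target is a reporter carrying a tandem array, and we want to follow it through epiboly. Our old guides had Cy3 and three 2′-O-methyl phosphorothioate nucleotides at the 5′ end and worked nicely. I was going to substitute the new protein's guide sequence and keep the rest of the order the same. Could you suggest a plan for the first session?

Please change one thing before ordering: move the chemistry to the 3′ end. Your old design worked with its modifications on the free spacer. RfxCas13d guides run 5′-repeat-spacer-3′, so the same order would now decorate the direct repeat, which the protein needs to recognize.

1. Request a native 5′ repeat and 2′-O-methyl phosphorothioate on the final three spacer nucleotides, with HPLC purification. This chemistry is known to work for RfxCas13d.
2. If you need Cy3, put it on the 3′ spacer end of a separate test guide. Both that placement and the danger of a repeat-end dye are extrapolated from limited PspCas13b evidence, so compare it with the dye-free version.
3. Premix 5.6 µM protein and 8.4 µM guide, include reporter plasmid at 50 ng/µL, and inject about 1 nL into one-cell embryos. Try more protein if spots are weak.
4. Mount unmodified and non-targeting controls too. The unmodified guide may show nothing with this ortholog.
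5. Count nuclear GFP spots outside nucleoli and confirm them by single-molecule FISH, since red fluorescence only establishes that guide arrived.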